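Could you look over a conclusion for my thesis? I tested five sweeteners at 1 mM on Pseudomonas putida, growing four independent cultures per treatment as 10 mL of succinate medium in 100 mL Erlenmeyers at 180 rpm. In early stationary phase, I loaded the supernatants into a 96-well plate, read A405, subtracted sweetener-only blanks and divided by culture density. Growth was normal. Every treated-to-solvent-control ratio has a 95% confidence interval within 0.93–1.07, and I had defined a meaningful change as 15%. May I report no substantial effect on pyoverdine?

Yes, you may. A negative pyoverdine result needs a second look when the bacteria were grown in microplate wells, where limited oxygen may hold down control production and disguise inhibition. Yours grew in shaken flasks at one-tenth fill. The plate only held supernatant for reading, after the pigment had been made, so that concern does not apply.

Write it up in the ordinary way.

1. Tabulate each sweetener's ratio with its confidence interval, and show the individual cultures.
2. State that your 15% threshold corresponds to ratios of 0.85–1.15. All your intervals fall inside those bounds, which supports your conclusion more directly than a nonsignificant test would.
3. Give the strain, medium, temperature, flask size, culture volume, shaking speed and harvest phase.

You could write, "At 1 mM, none of the five sweeteners substantially changed density-normalized pyoverdine production by this P. putida strain in shaken flasks of succinate medium, sampled in early stationary phase." You need no further cultures to support that sentence.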